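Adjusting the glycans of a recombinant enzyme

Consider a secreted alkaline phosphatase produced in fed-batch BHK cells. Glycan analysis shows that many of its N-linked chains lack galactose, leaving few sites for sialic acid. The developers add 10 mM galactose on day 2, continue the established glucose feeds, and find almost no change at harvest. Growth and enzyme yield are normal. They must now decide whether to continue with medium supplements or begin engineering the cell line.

This result establishes only that galactose was inactive under one regimen. A precursor that does little on top of a complete glucose feed may work when it takes the place of much of that glucose. It should be retested this way before being abandoned.

Hold the total moles of sugar per feed, S, constant. For a replaced fraction f, the galactose volume is f × S divided by its stock concentration, and the glucose volume is (1 − f) × S divided by its own. Compare fractions of 0.10, 0.21, 0.42 and 0.83 with glucose alone, supplying the mixture at each scheduled feed.

Residual glucose, osmolality and viability require monitoring. Glucose depletion calls for a smaller fraction, because rescue additions distort the intended proportions. The lowest fraction giving adequate galactosylation and yield is then verified in a pH-controlled bioreactor.

Support for this practice comes from a few related CHO lines, and findings elsewhere conflict. It also leaves ratio, dose and timing unresolved. To check it in BHK cells, run parallel cultures with identical galactose additions and undiminished glucose.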